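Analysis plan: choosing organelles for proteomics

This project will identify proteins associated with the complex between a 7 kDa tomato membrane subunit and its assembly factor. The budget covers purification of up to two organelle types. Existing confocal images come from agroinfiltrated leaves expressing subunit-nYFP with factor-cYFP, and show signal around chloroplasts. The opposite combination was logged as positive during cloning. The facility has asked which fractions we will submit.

Fraction selection will wait until both combinations have been localized. The positive log entry does not establish that they share a location. Either YFP fragment could conceal a targeting signal on so short a subunit, and a chloroplast-only purification would then omit a whole pool of the complex.

Each combination will be imaged against plastid, mitochondrial and ER markers, alongside negative and single-fluorophore controls. We will repeat this with the subunit tagged at its N terminus. Infiltrations will start at a combined OD600 of 0.3, with live imaging on day three, followed by a density series.

Configurations will be scored separately in three experiments, using Pearson and thresholded Manders coefficients from about ten regions and Costes randomization.

Any organelle reproducibly labeled at low expression in any configuration will remain a candidate. Locations appearing only at high density will be flagged as possible artifacts. Because it is unclear how often tags conceal or create locations, we will check candidates by immunolocalization of untagged subunit before committing the budget.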